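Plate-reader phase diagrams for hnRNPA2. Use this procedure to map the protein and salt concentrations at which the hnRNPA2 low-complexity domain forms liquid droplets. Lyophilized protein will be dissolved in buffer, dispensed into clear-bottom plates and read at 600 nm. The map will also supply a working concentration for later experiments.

1. Double the protein stepwise from the lowest droplet-forming concentration, matching final pH and age so that wells are comparable.
2. Image alongside each reading. His-tagged TDP-43 low-complexity domain, dissolved from powder into weak phosphate, loses fusion between 40 and 100 μM and becomes clearer at 200 μM. That is grounds to check hnRNPA2, which may behave differently.
3. Before adding protein to a clear well, inspect a more dilute one, since low turbidity could mean excess.
4. Mark droplet size and fusion on the map, and adopt the concentration that fuses best.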